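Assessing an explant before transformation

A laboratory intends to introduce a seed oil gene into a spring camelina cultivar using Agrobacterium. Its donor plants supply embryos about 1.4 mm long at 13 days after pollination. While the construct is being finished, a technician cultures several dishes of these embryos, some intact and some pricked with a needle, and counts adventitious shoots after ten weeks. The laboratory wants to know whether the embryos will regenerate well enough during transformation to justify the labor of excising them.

The assessment needs embryos that have been both pricked and inoculated. It is customary to treat bacteria-free yield as a ceiling and subtract an allowance for infection. In immature camelina embryos, however, inoculation after pricking can give two to three times as many shoots as pricking alone, although it does little for intact embryos. Discounting then makes a low estimate lower still.

Prepare untreated, inoculated-only, pricked-only, and pricked and inoculated groups, each with at least three dishes of 20 pre-cultured embryos. If material is scarce, give the combination priority. Prick each hypocotyl three to five times immediately before inoculating at OD600 0.3–0.6, and co-cultivate for 48 hours at 21°C in darkness. Grow all groups for ten weeks with 150 mg/L Timentin and no hygromycin. Calculate shoots per starting embryo for each dish, and judge the explant by the combined treatment's mean.

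Evidence for the stimulation is limited, so confirm it in the cultivar at hand. A pricked, mock-inoculated group will show whether bacteria or handling are responsible. Yield under selection requires a separate estimate.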